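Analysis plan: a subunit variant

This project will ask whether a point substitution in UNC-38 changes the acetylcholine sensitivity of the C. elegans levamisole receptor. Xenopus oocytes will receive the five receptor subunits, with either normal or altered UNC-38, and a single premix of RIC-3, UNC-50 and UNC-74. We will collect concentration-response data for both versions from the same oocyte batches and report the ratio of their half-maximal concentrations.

A quick test of these helpers one at a time would make necessary proteins look useless. The levamisole receptor is known to need UNC-50 and UNC-74 together with RIC-3, so poor currents from partial sets would be no reason to drop any of them.

Separate additions matter when unproven candidates are being screened for a receptor that gives little or no current. Brugia malayi ACR-16, for example, is weakly rescued by adding NRA-2 to RIC-3, and pools containing NRA-2 reduce or erase that rescue. Here the receptor has an established joint requirement, the premix meets it, and we are not choosing among helpers.

We will record normal and variant receptors on the same days, using identical amounts of premix. Each oocyte's responses will be scaled to its own maximum and fitted with a Hill equation. We will compare log half-maximal concentrations, allowing for batch, and report the ratio with its confidence interval. All three helpers will be injected together as planned.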